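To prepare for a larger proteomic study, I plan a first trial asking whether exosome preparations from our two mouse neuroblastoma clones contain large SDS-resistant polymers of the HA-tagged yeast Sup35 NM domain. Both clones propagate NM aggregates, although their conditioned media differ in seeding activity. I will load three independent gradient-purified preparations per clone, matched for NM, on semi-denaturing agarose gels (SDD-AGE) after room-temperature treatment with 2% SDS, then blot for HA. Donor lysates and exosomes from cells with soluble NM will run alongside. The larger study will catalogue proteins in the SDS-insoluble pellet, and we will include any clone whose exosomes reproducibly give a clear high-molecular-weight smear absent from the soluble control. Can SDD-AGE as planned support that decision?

My first thought is that the membrane could hide the NM or hold it in something that runs like a polymer. But 2% SDS is ample to dissolve vesicles at ordinary gel loadings, while NM amyloid generally withstands it at room temperature. And if lipid or incomplete lysis did retard soluble NM, your soluble-NM exosomes should show that too.

Then there's the difference in seeding activity. Might the weaker clone simply release less NM and look negative? Matching for NM takes care of that. It could still package a smaller fraction as polymer, or shorter polymers, but that is relevant to what you're selecting for. You aren't using the smear to rank infectivity, so the two needn't agree.

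What about a blank lane? Exosomes provide little material, though you'll have measurable NM in order to match the loads. The donor lysates will show whether polymers survive, transfer and react with the antibody. A faint polymer population could escape detection, but you want clones with a clear signal for proteomics anyway.

Free aggregates could also travel with the vesicles. The gradient reduces that risk without proving that NM is inside them, but your question is whether the preparations contain polymers, and that doesn't depend on their location.

Finally, does a smear predict an insoluble pellet? Large SDS-resistant polymers should sediment under suitable ultracentrifugation. The gel won't tell you the yield or which other proteins stay attached, but those are matters for the larger study. Three independent preparations should expose a one-off result, and since either or both clones can qualify, you don't need to resolve a subtle difference between them.

So yes, SDD-AGE can support that inclusion decision, and I'd run it as you've planned.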